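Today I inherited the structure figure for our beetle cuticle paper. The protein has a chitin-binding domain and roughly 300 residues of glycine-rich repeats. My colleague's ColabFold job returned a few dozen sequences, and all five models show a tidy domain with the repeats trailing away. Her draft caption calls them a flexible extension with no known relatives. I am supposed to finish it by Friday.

Where do those few dozen sequences actually align? If they sit on the binding domain, both claims in the caption could come from MMseqs2 overlooking low-complexity matches. Five models fed the same empty columns would prove nothing by agreeing.

My first job is a plot of non-gap depth along the chain. If the repeats are bare, I'll leave them unmasked, rebuild the alignment with Jackhmmer on UniRef90, small BFD and MGnify, check the gain, and rerun AlphaFold2. Should one fold keep appearing, the caption will call it an untested, alignment-dependent candidate.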